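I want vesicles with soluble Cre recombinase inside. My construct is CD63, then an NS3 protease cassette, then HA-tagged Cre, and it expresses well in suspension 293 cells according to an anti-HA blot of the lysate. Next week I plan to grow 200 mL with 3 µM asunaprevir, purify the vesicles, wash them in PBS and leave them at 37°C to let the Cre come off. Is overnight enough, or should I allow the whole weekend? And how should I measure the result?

Neither is likely to work. Leave the asunaprevir out of your production culture. Cargo loaded under the drug stays almost entirely tethered after purification, and even 72 hours at 22 or 37°C releases no appreciable extra. Retained drug may contribute, but drug-free vesicles also stop cleaving, and the cause is unproven.

You don't need the inhibitor for loading either. NS3 appears to cut slowly enough that some intact fusion reaches forming vesicles and releases its cargo there.

1. Transfect the cells and grow them in serum-free medium at 37°C without drug.
2. Add two small controls. One gets 3 µM asunaprevir to mark uncleaved fusion. The other expresses unanchored Cre to measure passive loading, which should be negligible.
3. Harvest at 48 hours. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
4. Use the vesicles fresh or store them at −80°C, with no warm incubation.
5. Blot cells and vesicles with an antibody that recognizes released Cre. Expect free Cre at its own mass plus remaining tags, and fusion roughly 60 kDa higher, depending on construct and glycosylation. The inhibited control should be almost all fusion.
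6. Calculate cleaved fraction = free signal / (free signal + fusion signal). Compare free Cre per particle too, since premature cutting can give a high fraction with poor loading.
7. Confirm that free Cre is inside by showing that it survives proteinase K unless you add detergent.

If free Cre is scarce, change the production conditions or linker. A DnaB mini-intein modified for C-terminal cleavage may load more, though it also stops after isolation. Test delivery separately, because you may need an endosomal escape enhancer such as roughly 50 µM chloroquine, titrated for toxicity.

The evidence is limited to blots of Cre from one producer line and gives no numerical release threshold. Before trusting lower doses, early drug withdrawal, prolonged dialysis or faster cassettes, compare them with drug-free production and run a cleavage time course on an aliquot.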